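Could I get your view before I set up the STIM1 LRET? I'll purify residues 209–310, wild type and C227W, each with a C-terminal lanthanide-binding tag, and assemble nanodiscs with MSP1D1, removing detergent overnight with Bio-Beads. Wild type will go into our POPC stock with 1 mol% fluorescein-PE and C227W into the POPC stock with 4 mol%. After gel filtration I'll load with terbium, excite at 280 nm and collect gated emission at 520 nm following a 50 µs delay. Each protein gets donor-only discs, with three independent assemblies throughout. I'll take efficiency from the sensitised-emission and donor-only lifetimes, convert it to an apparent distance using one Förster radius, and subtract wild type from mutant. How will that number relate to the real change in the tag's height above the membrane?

A terbium donor above a labelled bilayer transfers energy to every acceptor within reach, and those rates add. Its lifetime therefore depends on both its height and the number of fluoresceins beneath it. Converting with one Förster radius treats them all as a single acceptor, so more fluorescein reads as a shorter distance.

Could having the acceptor in the membrane create a false difference, then? At equal density, both proteins would share that effect, and the direction of a change should survive. But your mutant gets four times as much acceptor. Donor-only discs can't correct for this, since they contain none.

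How large would that be? An MSP1D1 disc has roughly 60 lipids per leaflet, giving about 0.6 fluoresceins on the tag's side at 1 mol% and 2.5 at 4 mol%. Sensitised emission only comes from discs containing an acceptor, which narrows the effective difference to perhaps two- or threefold. Apparent distance varies with the inverse sixth root of the transfer rate, so the mutant would look roughly 10–20% closer at the same height. At 50 Å, that is about 5–10 Å, comparable to the movement you might hope to detect.

Your subtraction will therefore mix the real change with a sizeable negative offset. C227W is activating and should extend CC1, lifting the tag away from the membrane, so the offset could shrink that rise, cancel it or reverse its sign. Three assemblies will just reproduce the bias.

I'd assemble both proteins from the same lipid stock and check fluorescein per disc by absorbance. Better still, run both at 1 and 4 mol% and compare within each density. A longer mutant lifetime relative to its donor-only control would then support a higher tag, though getting the height in ångströms needs a model of acceptors spread over the disc.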